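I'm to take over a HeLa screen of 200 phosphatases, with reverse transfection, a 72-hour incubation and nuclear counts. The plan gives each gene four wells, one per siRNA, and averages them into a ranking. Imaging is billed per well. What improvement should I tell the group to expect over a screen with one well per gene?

I'd be buying four readings to keep one number. Averaging helps because different reagents err differently, but a mixture can capture that benefit too, probably by thinning out each one's side effects while all push on the same target.

So it depends what the one well holds. Against a lone siRNA, with its off-targets at full strength, I expect a gain. Against the same four together, I may be promising an improvement that never comes, at four times the bill.

I'll tell them that pools can rank just as reproducibly, and propose 5 nM of each siRNA, two independent runs and averaged within-plate scores. Other groups' experience varies, so I'll try a subset both ways, equally replicated, against averaged siRNAs from a different vendor. Barring a clear win for singles, I'll pool and spend the spare wells on new sequences.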